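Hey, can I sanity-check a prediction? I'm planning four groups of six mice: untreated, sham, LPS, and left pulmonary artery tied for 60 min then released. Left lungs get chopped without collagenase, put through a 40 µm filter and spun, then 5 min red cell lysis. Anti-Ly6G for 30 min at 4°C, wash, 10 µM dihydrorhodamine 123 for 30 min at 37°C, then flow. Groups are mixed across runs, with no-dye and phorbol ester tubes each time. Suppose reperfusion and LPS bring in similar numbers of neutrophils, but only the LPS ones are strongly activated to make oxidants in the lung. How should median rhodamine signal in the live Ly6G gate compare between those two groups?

The main thing to weigh is that the dye reports oxidants made during the 30 minutes at 37°C, after chopping, lysis and staining. Handling could stimulate the quieter reperfusion neutrophils, while the LPS cells could lose some activity after leaving the lung. To erase the difference, though, processing would have to drive both near their maximum or let the LPS state fade almost completely. Your preparation is fairly short, avoids a warm enzymatic digestion and stains in the cold. LPS-induced activation and priming generally outlast that sort of interval, and primed cells tend to respond more strongly to handling. I would expect some change in the size of the gap, with the order preserved. Untreated and sham signals well below the phorbol ester tubes would confirm that handling has left enough range.

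Skipping collagenase could also favour loosely held neutrophils over firmly adherent ones. That matters for absolute yield, but to overturn the comparison it would have to exclude most of the activated LPS cells. Mechanical disruption releases neutrophils reasonably well from inflamed lung, so that seems unlikely.

Median rhodamine signal in the live Ly6G gate should therefore be higher with LPS than with reperfusion. The median reflects oxidation per cell, so similar neutrophil numbers won't make the signals equal. The reperfusion group should sit nearer sham, though possibly above it. Describe the result as ex vivo oxidant activity, since the fold difference need not match that in the living lung.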